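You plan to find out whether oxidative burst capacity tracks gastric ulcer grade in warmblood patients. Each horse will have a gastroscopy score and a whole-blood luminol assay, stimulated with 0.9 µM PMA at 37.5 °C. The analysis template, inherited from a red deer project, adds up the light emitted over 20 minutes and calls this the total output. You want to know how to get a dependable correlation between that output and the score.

Record each sample until its light clearly falls, and calculate the correlation only from those longer curves. In such patients this assay peaks at around 50–60 minutes, so the template sums just the early rise. That sum reflects how quickly a horse responds as well as how strongly. If speed varies with ulcer grade, you could find a false relationship with total output or miss a real one.

Take readings every 5 minutes, with a buffer control for each horse and the tubes kept dark and warm in between. Ninety minutes is a practical starting length rather than an established optimum, so extend it if the slowest curve has not turned down. This works whether the lag comes from the species or the assay conditions, which remains unknown.

Subtract the control and integrate over one common interval that includes every horse's decline. Do not scale up 20-minute sums, because the missing fraction may differ among horses. Replace any such runs using fresh blood, then calculate a rank correlation between the new areas and ulcer grade.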